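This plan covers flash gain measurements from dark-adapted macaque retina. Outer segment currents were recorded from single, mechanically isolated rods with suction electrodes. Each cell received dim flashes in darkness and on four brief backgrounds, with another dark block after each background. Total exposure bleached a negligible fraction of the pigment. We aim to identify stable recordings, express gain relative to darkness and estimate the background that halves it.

We will use the repeated dark blocks to assess stability. That choice would be unsafe for On parasol ganglion cells, where a circuit nonlinearity suppresses weak dark responses and varies with previous illumination. Those recordings call for collecting dark data first and following drift on a background near 0.05 isomerizations per rod per second. Our signal is the photocurrent of an isolated rod, so the circuit responsible is absent.

For each trial, we will subtract the preflash baseline and divide response amplitude by flash strength, using flashes within the linear range. Dark blocks will be scored once the dark current has settled after the background. We will compare them against their trial-to-trial uncertainty and exclude stretches showing a sustained change in gain.

For accepted stretches, gain on each background will be divided by the mean of the two neighboring dark blocks. We will fit G/Gdark = 1/(1 + I/I0), where I is background intensity, and report the gain-halving intensity I0 for each rod. No additional reference background is needed.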